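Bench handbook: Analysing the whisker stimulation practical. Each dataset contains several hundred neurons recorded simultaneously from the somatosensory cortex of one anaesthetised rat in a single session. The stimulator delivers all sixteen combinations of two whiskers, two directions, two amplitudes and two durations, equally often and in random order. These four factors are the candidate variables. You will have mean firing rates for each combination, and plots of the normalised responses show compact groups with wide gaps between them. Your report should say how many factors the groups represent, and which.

Match response clusters to candidate variables using adjusted mutual information (AMI), and take the best-scoring set. That maximum can undercount when candidates are correlated or when pooling variable sessions broadens clusters, because real groups then merge. Here the balanced combinations make the factors uncorrelated, everything comes from one session, and the groups are distinct. The ordinary reading of the peak is appropriate.

1. Keep stimulus-related responses and represent each as a vector of sixteen means. Code each factor as +1 or −1 across the same conditions, so that responses and factors can be compared directly.
2. Centre all vectors and scale them to unit length, so that tuning matters and overall firing rate does not. The factors' dot products should be zero, which confirms your coding.
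3. Add each response's mirror image, because a neuron may prefer either level of a factor.
4. Run spherical k-means for two to ten clusters, including odd counts, to obtain partitions U that are independent of your hypotheses. Decide beforehand how to treat two-cluster solutions, since mirroring alone can produce them.
5. Compare the clustering with category-free simulations, because matching only describes cell classes if classes exist.
6. For every subset of factors, assign each response to the nearest signed factor by cosine similarity. This gives V, the partition that the subset predicts.
7. Compute AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is the mutual information between partitions, E[MI] its chance expectation and H entropy. The correction stops extra groups from winning by chance.
8. Inspect the full grid of cluster and factor counts, then repeat with neurons left out in turn to check stability.
9. Report the subset at the peak as your answer, alongside the best subset at each other size. This design gives no reason to adjust the count upward.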